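An electrophysiologist would naturally assume that neurons are ready to record once a knockdown's reporter glows. Yet I read that cerebellar granule cells keep changing for about two weeks, and that earlier recordings understate the effect of losing the protein DPP6, probably through immaturity.

Leaves making the bioplastic PHB set a similar trap. Sampled when reporter expression peaks, they may show no polymer, apparently because it gathers slowly. Both times, a convenient cue arrives before the thing being measured.

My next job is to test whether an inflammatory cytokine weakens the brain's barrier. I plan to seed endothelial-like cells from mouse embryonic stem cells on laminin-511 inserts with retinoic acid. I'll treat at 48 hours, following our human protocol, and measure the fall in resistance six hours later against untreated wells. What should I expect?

My starting signal also comes from something other than the process I care about, and if that process lags, I'll underrate it. The human protocol is my glowing reporter, and the mouse junctions are my unfinished neurons. With little resistance to lose, I expect a small fall at best, and could wrongly clear the cytokine.

These cells tighten over about a week, from around 140 Ω·cm² on day 3 to 350–400 on day 7. I'll switch to collagen IV/fibronectin, since laminin-511 supports less than half the resistance. Then I'll renew the medium and retinoic acid daily, and add the cytokine only on a steady baseline, within days 5–10.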